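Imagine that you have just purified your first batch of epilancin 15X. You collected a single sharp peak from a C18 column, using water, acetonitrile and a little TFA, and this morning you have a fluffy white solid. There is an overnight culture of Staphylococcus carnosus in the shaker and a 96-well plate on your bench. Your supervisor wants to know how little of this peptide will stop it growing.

The TFA is what catches a peptide chemist's eye. Your cationic peptide holds on to trifluoroacetate through freeze-drying. Surely micromolar amounts won't bother the bacteria? Perhaps not, but they can make the peptide look far weaker, although we don't know precisely why or by how much. So swap that ion for chloride. Dissolve your solid in 2 mM hydrochloric acid, freeze it, and lyophilize it to dryness, letting volatile TFA escape. Do that three times or more. Then, and no sooner, make your water stock, measure its concentration and fill your plate.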